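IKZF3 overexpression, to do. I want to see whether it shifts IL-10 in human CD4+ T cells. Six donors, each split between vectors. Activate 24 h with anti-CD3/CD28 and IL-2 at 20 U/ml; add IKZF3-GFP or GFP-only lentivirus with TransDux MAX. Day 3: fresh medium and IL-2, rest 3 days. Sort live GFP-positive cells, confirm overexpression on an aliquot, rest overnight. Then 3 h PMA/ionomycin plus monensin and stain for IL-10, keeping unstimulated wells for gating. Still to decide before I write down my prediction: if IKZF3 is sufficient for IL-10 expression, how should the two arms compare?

**If IKZF3 is sufficient, the IKZF3-GFP arm should have a clearly higher percentage of IL-10-positive cells than the GFP-only arm**, consistently across the donor pairs. IL-10 intensity among positive cells may rise too. Sufficiency alone does not predict a particular fold change.

The reasoning is that each donor's cells share activation, IL-2, transduction, sorting and restimulation, leaving IKZF3 as the intended difference. Sorting for GFP prevents untransduced cells from diluting the effect, and the aliquot confirms that IKZF3 has actually risen. The GFP-only arm should show a low baseline, roughly a few percent or less depending on the donor, so there is plenty of room for an increase.

Could transduction leave the cells unable to make cytokines and so hide an effect? That would require a near-complete shutdown lasting until the assay. Activated human T cells routinely remain good cytokine producers after lentiviral transduction. These will have had fresh medium, three days of rest, selection for live cells and overnight recovery, and PMA/ionomycin bypasses any reduced responsiveness at the T cell receptor. Any modest handling cost would affect both arms. There is no good reason to expect masking, so the protocol stands.

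For analysis, set the IL-10 gate using the unstimulated wells and compare the six paired values, with donor as the replicate. Since the readout follows PMA/ionomycin, sufficiency here means that raising IKZF3 makes more activated CD4+ T cells able to produce IL-10 on stimulation.

A consistent increase would support the prediction. Closely similar percentages despite confirmed overexpression would mean that extra IKZF3 alone is not sufficient to drive IL-10 under these conditions.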